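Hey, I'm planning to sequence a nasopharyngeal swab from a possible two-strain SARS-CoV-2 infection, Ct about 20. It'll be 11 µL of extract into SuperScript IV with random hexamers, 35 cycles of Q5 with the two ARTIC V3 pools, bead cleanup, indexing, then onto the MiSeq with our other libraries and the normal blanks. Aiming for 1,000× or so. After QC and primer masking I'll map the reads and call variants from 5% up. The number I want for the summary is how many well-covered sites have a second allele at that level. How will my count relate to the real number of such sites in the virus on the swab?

Template supply sets the noise here. Ct 20 suggests very roughly 100,000 to a million genomes in 11 µL. Even after reverse transcription losses and splitting between pools, a 5% allele should start from hundreds of copies or more. At 1,000×, it gives about 50 reads, give or take seven.

False alleles must compete with that. Reverse transcription errs at roughly one base in 10,000, accumulated Q5 errors are similar or lower, and filtered sequencing errors are around 0.1%. All are far below 5%, and an early error in one molecule is diluted by the many other templates. Contamination would need thousands of genome equivalents, which the blanks would usually reveal, while index misassignment is typically well under 1%.

Primer mismatches could underrepresent one strain in some amplicons, especially with V3 on recent lineages. That can lose local sites but is unlikely to erase a genome-wide mixture.

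With clean blanks, the count should therefore be close to the real number across well-covered positions. Sites near 5% may fall on either side, and a few recurrent artefacts deserve inspection. Two distinct lineages comfortably above threshold should give many sites at similar frequencies, whereas a single infection should give few.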